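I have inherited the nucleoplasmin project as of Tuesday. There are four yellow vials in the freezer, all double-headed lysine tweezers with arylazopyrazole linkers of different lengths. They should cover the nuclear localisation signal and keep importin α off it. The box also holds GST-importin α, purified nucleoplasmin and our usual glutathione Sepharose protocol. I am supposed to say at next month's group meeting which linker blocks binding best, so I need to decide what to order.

These compounds could stick to the Sepharose, so my apparent winner might simply be the least sticky. I will order a Cy5-labelled signal peptide and measure anisotropy in solution. I will preincubate 50 nM peptide with 20 µM of each tweezer, then titrate importin while holding both constant. The tweezer must go first, because it may not dislodge tightly bound importin. Fitting the quadratic binding equation gives me each apparent KD, which I will divide by the solvent-only KD. The largest reproducible ratio wins, and any I cannot resolve are tied.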